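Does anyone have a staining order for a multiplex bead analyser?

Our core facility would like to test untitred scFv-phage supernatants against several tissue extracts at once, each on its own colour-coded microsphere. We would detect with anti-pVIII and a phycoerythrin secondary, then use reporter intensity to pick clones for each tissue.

Start by adding anti-pVIII at 1 µg/mL with the supernatant still on the microspheres. After an hour at room temperature, spin, wash once in PBS and add your secondary. In flow cytometry on 300 nm rabbit aorta-extract beads, this keeps background low across 10^8 to 10^10 pfu/mL, while spinning first can make high producers look positive. The benefit is unproven on your microspheres, so include phage without scFv at 10^8, 10^9 and 10^10 pfu/mL. Adopt this order for every bead set on which those controls stay low and flat.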